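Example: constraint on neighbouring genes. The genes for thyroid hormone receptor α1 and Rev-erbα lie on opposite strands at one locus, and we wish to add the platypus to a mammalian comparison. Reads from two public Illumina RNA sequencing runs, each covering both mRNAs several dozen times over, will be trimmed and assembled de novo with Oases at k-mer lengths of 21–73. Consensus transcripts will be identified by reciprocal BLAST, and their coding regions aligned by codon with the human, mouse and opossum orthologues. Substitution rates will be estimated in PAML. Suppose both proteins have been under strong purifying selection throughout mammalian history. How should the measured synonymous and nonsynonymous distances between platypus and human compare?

Purifying selection on a protein removes most amino acid changes while allowing synonymous changes to accumulate. Platypus and human separated roughly 170–190 million years ago, leaving ample time for that contrast to develop.

Assembly errors could add false differences, and because random errors are mostly nonsynonymous, they would make the proteins appear less constrained. At several dozenfold coverage, however, isolated read errors are outvoted. A misjoin with a paralogue such as TRβ or Rev-erbβ would require shared stretches of identical sequence and should show up as disagreement between k-mer assemblies or as an abruptly divergent block in the codon alignment. Erasing the expected contrast would take hundreds of false changes per gene, whereas few or none are likely.

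The opposite-strand arrangement raises another possibility, since a synonymous change in one gene can alter the protein encoded by an overlapping gene. At this locus, though, the coding overlap with Rev-erbα involves the TRα2-specific exon of placental mammals. The TRα1 and Rev-erbα coding regions do not overlap each other. Constraint from TRα2 could lower synonymous divergence near the end of Rev-erbα along the placental branch, but it affects too little of the sequence to overturn a whole-gene comparison.

For both genes, the synonymous distance should therefore greatly exceed the nonsynonymous distance. As rough estimates, dS may be around 0.5 to 1 or more substitutions per site, and dN a few hundredths to about a tenth, giving dN/dS of about 0.1 or less. Multiple substitutions will make the exact dS imprecise at this depth, but the signature of strong purifying selection should be clear.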